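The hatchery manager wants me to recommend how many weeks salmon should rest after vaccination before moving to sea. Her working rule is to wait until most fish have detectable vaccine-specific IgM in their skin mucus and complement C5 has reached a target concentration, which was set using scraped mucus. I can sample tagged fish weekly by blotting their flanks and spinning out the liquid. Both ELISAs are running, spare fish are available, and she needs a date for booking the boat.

My first instinct is to blot everything with one kind of wipe and book the first week that meets both criteria. But absorbents hold back particular proteins, and against fixed thresholds even a steady loss could delay the date or make it seem never to arrive.

Wipes tend to keep salmon IgM readings intact while lowering C5, gauze tends to do the opposite, and cotton lowers both. That makes wipes for IgM and gauze for C5 my starting point. The evidence is narrow and gives no correction factor, so I must check our brands.

I will scrape about twenty spare fish, including vaccinated ones, and divide each sample into 300 µL portions. These go into 0.45 µm filters holding each material or nothing, for ten minutes at 13,000 × g and 4°C. With matched portions on one plate, I will calculate 100 × absorbent concentration / control concentration for each protein. I need high, consistent recovery, especially near her thresholds.

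Once I know the chosen materials work on live skin, I will sample fixed body positions, keep the filtrates separate, and derive the date from those readings.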